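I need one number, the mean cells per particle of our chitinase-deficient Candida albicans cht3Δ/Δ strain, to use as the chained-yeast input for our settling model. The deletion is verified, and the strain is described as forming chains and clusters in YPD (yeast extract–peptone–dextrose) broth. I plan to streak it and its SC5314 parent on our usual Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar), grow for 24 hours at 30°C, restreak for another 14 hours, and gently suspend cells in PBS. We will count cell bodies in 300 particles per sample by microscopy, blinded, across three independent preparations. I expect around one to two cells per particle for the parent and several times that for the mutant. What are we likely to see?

Your counting should be precise enough. Even if the standard deviation of particle size equals its mean, 300 particles give a standard error of about 6%, and three preparations will show day-to-day variation. Gentle suspension is unlikely to break cells joined by intact chitin septa, and the parent will reveal general clumping from the plate. At 30°C without an inducer, I would also expect mainly yeast cells.

The less certain step is carrying a phenotype described in YPD broth over to Winge agar. Chain length depends on how quickly budding creates junctions compared with how quickly they are lost. Deleting CHT3 slows separation, but other chitinases and wall-remodelling enzymes remain. In YPD, with a division roughly every 90 minutes, a separation delay of three or four hours could hold four or more cells together. If budding slows or stops while some separation continues, the same defect gives much smaller particles.

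Your agar has a tenth of the glucose in standard YPD, less than a third of the yeast extract, and no peptone. A square centimetre of agar 4 mm deep holds about 0.8 mg of glucose, enough for roughly 20 million cells. A streak depositing a few hundred thousand cells there would use that in about six doublings, or 9–12 hours. Diffusion from nearby agar will extend the supply, and isolated colonies will fare better, but the denser growth is likely to be slowing by 14 hours. Restreaking therefore does not ensure that you harvest rapidly budding cells.

I would expect the parent to give one to two cells per particle, as you predict. The mutant may well fall far short of several times that, with mostly singles, pairs and small groups, and could look much like its parent. Persistent septa might preserve longer chains, so this is not certain. However, a low count could be highly reproducible and still be the wrong input for a model of chained yeast.

I would change the growth step before counting. Grow both strains in shaken YPD broth at 30°C, harvest in mid-exponential phase after several doublings, and suspend gently in PBS. Keep your blinded counts and three preparations, and use that mutant mean as the model input.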